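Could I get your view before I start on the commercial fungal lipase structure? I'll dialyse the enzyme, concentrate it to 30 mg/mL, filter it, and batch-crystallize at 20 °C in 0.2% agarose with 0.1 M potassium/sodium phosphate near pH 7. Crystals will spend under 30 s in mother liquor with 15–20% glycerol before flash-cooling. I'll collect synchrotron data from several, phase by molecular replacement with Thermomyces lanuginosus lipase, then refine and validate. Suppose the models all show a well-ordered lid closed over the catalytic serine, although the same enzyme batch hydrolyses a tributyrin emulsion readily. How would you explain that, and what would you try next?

Let's start with what the enzyme sees in each experiment. In a Thermomyces-type lipase, opening the lid exposes a hydrophobic patch, which is costly in water and favourable against an oil droplet. The tributyrin emulsion supplies that interface, while our crystallization mixture does not. Dialysis removes small formulation additives that might favour opening, filtration removes aggregates, and dilute agarose is a hydrophilic mesh that mainly suppresses convection.

Could phosphate be holding the lid shut? At 0.1 M it might occupy a basic surface site or bridge a crystal contact. To mislead us, though, it would have to close an enzyme that was otherwise mostly open in water, and we already expect this one to be closed. Packing may select among lid positions, but the same argument applies. We can inspect the maps around the hinges, and without an ion clearly bridging the lid to the protein body, we have little reason to pursue it.

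What about glycerol and cooling? Glycerol may replace a few bound waters, but it creates no interface, and a brief soak is unlikely to swing a whole lid into the same well-ordered position in several crystals. Nor should the search model impose a closed lid that survives refinement with good density, which a lid-omit map will readily confirm.

So we would read this as the closed resting state of an interfacially activated lipase, fully consistent with the batch's activity, and go ahead as planned. Next we would seek the open form by co-crystallizing with a detergent near or above its critical micelle concentration, or with a substrate analogue or covalent lipase inhibitor such as orlistat. We would screen afresh, since the closed lattice may not accommodate opening. Measuring rates across tributyrin's solubility limit would test the explanation, with a marked rise expected as droplets appear.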